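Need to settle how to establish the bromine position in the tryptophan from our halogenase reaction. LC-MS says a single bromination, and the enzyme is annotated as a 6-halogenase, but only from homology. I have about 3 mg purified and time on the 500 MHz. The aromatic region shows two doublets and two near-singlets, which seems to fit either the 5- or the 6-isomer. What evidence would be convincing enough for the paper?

An HMBC assignment backed by a ROESY or NOESY would be convincing, and 3 mg is plenty. Both isomers give your pattern, so the task is to establish whether the near-singlet on the benzene ring is H4, meaning 5-bromo, or H7, meaning 6-bromo.

Use dry DMSO-d6 so that the indole NH stays visible near 11 ppm. Run proton, COSY and HSQC spectra, then an overnight HMBC optimised for 8 Hz and a ROESY with about 300 ms mixing. Identify H2 first, since it accounts for one near-singlet, by its COSY correlation to the NH and its HMBC correlations with the side-chain methylene. Then look for the following:

- H4 gives a strong three-bond HMBC correlation to C3, near 110 ppm, which you can identify from the methylene protons. If that proton is a doublet of about 8.5 Hz, you have the 6-isomer, and if it is the near-singlet, you have the 5-isomer.
- The indole NH shows through-space contacts to H2 and H7. In the 6-isomer both are near-singlets, while in the 5-isomer H7 is a large doublet.
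- The side-chain protons show contacts to H2 and H4, giving an independent check on H4.

H4 and H7 can nearly overlap in the 6-isomer. If they do, try a different temperature or methanol-d4, where you lose the NH but keep the HMBC argument. Reprocessing with resolution enhancement should also reveal a meta coupling of about 2 Hz on one of your doublets.

If your product is the free amino acid, both isomers are commercially available, and co-injection makes a good confirmation or fallback, provided your method separates the two standards. Racemic standards are fine on an achiral column.

For the paper, report the assigned shifts and couplings, expansions of the key correlations, and HRMS showing the bromine isotope pair. Check the crude reaction trace for a minor isomer too, since purification could have removed it and made the enzyme look more selective.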